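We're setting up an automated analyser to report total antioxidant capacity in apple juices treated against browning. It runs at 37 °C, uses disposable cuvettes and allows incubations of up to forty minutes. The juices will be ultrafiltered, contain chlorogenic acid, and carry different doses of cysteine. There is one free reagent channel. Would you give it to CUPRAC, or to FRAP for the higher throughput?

Before weighing speed, notice that your treatment adds a new reductant to samples that already have their own. Reductants sharing a reaction mixture don't always report independently, so an additive can alter how much colour the native compounds yield.

You are adding a thiol to a phenol closely related to caffeic acid. I would suspect FRAP of reading high, making the treatment seem to add far more capacity than it does.

At room temperature, FRAP can give about twice the expected signal with two thiols per phenol, and nearly five times for cysteine with caffeic acid, even though the thiol alone scarcely shows. Redox cycling may contribute, but counting its electrons tends to understate this bias. I can't give you a factor for juice at 37 °C.

Give the channel to CUPRAC. Scale it to one volume each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, plus two volumes of diluted juice, with a 450 nm reading at 30 minutes. To validate it on the analyser, run untreated juice, cysteine and their mixtures at matched final concentrations. Calculate 100 × (mixture − sum)/sum at each dose, looking for values within about 5% of zero.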